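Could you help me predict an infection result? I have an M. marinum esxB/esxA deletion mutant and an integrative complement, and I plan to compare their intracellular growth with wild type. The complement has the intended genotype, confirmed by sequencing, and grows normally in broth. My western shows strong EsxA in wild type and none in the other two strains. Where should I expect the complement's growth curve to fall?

Predicting mutant-like growth could put you wrong by nearly the entire distance between mutant and wild type. Keep the complement and provisionally expect a curve close to wild type. The bacteria seem to need less EsxA than a western can reveal, even one that detects wild type easily.

This rests on limited evidence, so infect with all three strains in at least three independent experiments. Using fold growth at a time fixed beforehand, compute (complement − mutant)/(wild type − mutant). Values consistently near one demonstrate rescue, however empty the lane.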